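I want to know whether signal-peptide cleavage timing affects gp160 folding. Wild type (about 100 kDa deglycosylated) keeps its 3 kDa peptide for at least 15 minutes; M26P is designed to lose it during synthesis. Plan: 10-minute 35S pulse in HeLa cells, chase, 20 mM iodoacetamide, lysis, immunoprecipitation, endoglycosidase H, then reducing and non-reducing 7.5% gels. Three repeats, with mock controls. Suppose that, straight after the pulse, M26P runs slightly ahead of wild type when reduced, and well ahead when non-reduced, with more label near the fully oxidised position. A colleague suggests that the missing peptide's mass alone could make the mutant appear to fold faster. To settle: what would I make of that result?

Your colleague's effect exists, but your reduced gel measures it. Losing 3 kDa from about 100 kDa should give a small shift, and that is what you see with the disulfides broken. To explain the non-reduced result, the same loss would have to produce a much larger shift there and move label from slower intermediates towards the oxidised position. Mass alone should move the whole pattern forward by about the same small amount. Endoglycosidase H removes most glycan-related differences, and iodoacetamide limits oxidation after lysis.

The other consideration is that compact does not necessarily mean native, because incorrect disulfides can also speed migration. That limits what you can claim about the product, but leaves the difference in oxidation intact.

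I would conclude that M26P loses its signal peptide early and forms compact, disulfide-bonded species sooner, supporting the idea that the retained peptide delays oxidative folding. Quantify the oxidised fraction through the chase, aligning each construct to its own reduced band and final oxidised position. CD4 binding or a conformation-dependent antibody would show whether faster oxidation also yields correctly folded protein, and a second early-cleaving variant would tie the effect to timing rather than to the proline itself.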